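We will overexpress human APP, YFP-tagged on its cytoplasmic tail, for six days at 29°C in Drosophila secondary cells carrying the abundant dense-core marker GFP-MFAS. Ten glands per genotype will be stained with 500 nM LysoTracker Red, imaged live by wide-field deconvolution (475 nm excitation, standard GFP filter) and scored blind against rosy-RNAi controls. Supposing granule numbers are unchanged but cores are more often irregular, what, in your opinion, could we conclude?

Secondary-cell granules are several micrometres across, so their cores are readily resolved, and blind scoring with the gland as the replicate gives a fair comparison.

YFP will pass a standard GFP filter, and only the APP glands contain it, so could it mimic irregular cores? It would have to rival GFP-MFAS in brightness at the core's edge. However, 475 nm excites YFP at only roughly a third of its peak efficiency, while abundant GFP-MFAS is efficiently excited and densely packed. The cytoplasmic tag also places YFP with membranes, vesicles or cytosol, outside the luminal aggregate. Any contribution should be a comparatively faint rim, puncta or haze, unlikely to redraw a large, bright core.

You could reasonably conclude that **overexpressing APP-YFP disturbs the assembly or maintenance of normally shaped dense cores without detectably changing granule number**. This points to an effect on how MFAS aggregates within the granules, although it need not be a direct one.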